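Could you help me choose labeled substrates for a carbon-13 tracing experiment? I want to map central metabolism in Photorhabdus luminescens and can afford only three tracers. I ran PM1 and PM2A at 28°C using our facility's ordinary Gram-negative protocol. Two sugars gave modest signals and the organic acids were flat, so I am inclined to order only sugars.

Hold the order until you have rescreened. Your facility probably used IF-0a, which reportedly impairs Photorhabdus respiration and growth. Those flat wells could conceal useful tracers.

First, prepare ammonium-free M9 salts (22 mM KH₂PO₄, 12.5 mM Na₂HPO₄, 8.5 mM NaCl, 2 mM MgSO₄ and 0.1 mM CaCl₂, pH 6.8) plus 1× Dye Mix A. Provide nitrogen as 0.05% w/v Casamino Acids, since inorganic sources failed to support the strains examined.

Next, test this against IF-0a with the same dye, cell density and Casamino Acids, adding 20 mM D-mannose to each. The evidence is slim and the size of the effect is unreported, so see whether your strain colors less in IF-0a. Also titrate Casamino Acids to the lowest level giving strong color with mannose and little without.

Then repeat both plates in triplicate, diluting an 85% transmittance suspension 1:100 and monitoring 100 µL wells for 48 hours at 28°C.

Finally, shortlist substrates reproducibly above the negative control and confirm growth on them before buying. Remember that Casamino Acids will contribute unlabeled carbon during tracing.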